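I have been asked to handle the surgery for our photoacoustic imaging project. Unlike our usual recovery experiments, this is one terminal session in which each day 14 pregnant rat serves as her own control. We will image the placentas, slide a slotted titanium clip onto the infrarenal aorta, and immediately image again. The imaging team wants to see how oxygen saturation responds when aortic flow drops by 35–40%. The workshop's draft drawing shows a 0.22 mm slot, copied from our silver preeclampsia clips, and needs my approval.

I should change the drawing to 0.43 mm and request 0.38 and 0.48 mm versions alongside it. A slot in the customary 0.20–0.23 mm range almost closes the aorta when first applied, leaving something like a sixth of the flow or less. We would be imaging severe ischemia and labeling it moderate. The 40% associated with those clips does not describe immediate aortic flow. Pressure is a separate quantity, and tissue flow days later has probably benefited from compensation that our session leaves little time for.

Since 0.43 mm comes from older work and our titanium design is new, I need pilot dams before booking the imager. I will seat a transit-time probe downstream of the clip position, above the iliac bifurcation, and hold anesthesia constant through ten minutes of baseline and five minutes with the clip on. Each dam's percentage drop is 100 × (1 − clipped flow / baseline flow). Above 40%, I will ask for a slightly wider slot, and below 35%, a slightly narrower one. The changes must be small because flow does not track slot width linearly.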